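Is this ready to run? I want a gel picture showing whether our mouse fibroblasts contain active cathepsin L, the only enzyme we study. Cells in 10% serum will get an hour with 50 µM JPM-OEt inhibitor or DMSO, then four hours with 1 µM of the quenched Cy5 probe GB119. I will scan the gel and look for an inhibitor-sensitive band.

People often object that GB119 can miss cathepsin B, but you only want L. A broader question is whether the reagent gives signal without doing its intended chemistry, since that invents positives. In marrow cultures, for instance, mast cells bind antibodies regardless of specificity and get counted as other lineages.

For that to dominate a gel, the stray probe must shine. Non-quenched Cy5 cathepsin probes do, labeling serum albumin strongly near 66 kDa even as inactive amides, with a signal that survives SDS-PAGE. Yours is quenched and gives only a weak albumin band, apparently because albumin does not release the quencher.

So go ahead as written. Load equal protein from both treatments side by side, and look within roughly 24–35 kDa for the cathepsin L signal that fades with JPM-OEt.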